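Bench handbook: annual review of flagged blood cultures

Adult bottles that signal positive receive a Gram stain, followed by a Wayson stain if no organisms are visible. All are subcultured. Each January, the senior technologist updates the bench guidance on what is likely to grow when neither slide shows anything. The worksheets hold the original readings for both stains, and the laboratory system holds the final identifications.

1. Tally each organism group separately as seen on the original Gram (G), seen only on Wayson (W), or missed twice (M). Miss rates differ enough to overturn the everyday ranking.
2. Calculate W/(W+M) and M/(G+W+M) per group, because pooled sensitivity hides which organisms Wayson rescues and which escape.
3. Rank groups by their share of all M, listing Candida albicans separately. This is the bench forecast.
4. Until then, expect yeasts in roughly half of those that grow. That guide rests on one centre, so check it against your tallies.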